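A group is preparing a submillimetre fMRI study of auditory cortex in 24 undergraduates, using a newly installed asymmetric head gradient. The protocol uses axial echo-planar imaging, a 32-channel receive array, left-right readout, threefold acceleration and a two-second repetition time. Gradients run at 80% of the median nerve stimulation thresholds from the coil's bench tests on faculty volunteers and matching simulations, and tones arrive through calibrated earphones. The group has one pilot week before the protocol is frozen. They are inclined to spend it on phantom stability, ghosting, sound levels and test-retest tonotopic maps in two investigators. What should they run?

Tonotopic maps will emerge only if the participants can lie still and attend through long runs, and the proposed pilot says little about whether undergraduates can do so at these gradient settings. Eighty percent of a median stimulation threshold is not a level below everyone's threshold. If individual thresholds have a standard deviation of 15 to 20% of the median, roughly one person in six to ten would feel stimulation even in the population originally tested.

The students may also differ from that population. Age, head and neck size, and depth of insertion could all shift thresholds, although the size and direction of any shift are uncertain. Simulations that match the faculty results do not establish that those results transfer, and two comfortable investigators would add little. With a head coil, a sustained left-right readout could produce tingling or twitching around the face and scalp, risking motion, distraction and withdrawals. Discovering this after the freeze would be costly, because slowing the readout changes echo spacing, distortion and the scanner's acoustic spectrum.

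The other plausible failures are already covered. Drift, eddy currents and the concomitant fields of an asymmetric design should appear as instability, ghosting or displacement in the phantom and investigator images. Masking by scanner noise is addressed by the sound measurements and repeat maps, which will also reveal whether threefold acceleration leaves enough signal.

The group should keep its planned tests but precede them with short stimulation sessions in about ten consenting volunteers of the study's age and sex mix, under appropriate ethical approval. Each should lie in the actual study position while the actual echo-planar waveform is stepped up within scanner limits, reporting first sensation and any discomfort. The readout should then be set with a margin below the lowest threshold observed, and the phantom, sound and tonotopy measurements made at that final setting.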